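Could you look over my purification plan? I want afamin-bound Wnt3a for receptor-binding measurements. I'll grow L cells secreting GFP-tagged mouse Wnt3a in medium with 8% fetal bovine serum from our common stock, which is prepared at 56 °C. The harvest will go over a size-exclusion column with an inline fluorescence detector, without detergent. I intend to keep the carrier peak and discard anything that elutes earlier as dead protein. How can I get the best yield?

Change the serum before you scale up. Preheating leaves it with too little functional afamin, so less of your Wnt3a ends up in the complex you want. A better column cannot recover a complex that is scarce in the starting medium.

1. Condition the medium with unheated serum. If you are tied to the common stock, add purified human afamin during culture, titrate it in small dishes, and choose the dose by the size of the complex peak.
2. Budget enough medium. Even with unheated serum, only about a third of the signal in the harvest will be afamin-bound, and roughly half will be in high-molecular-weight assemblies.
3. Run medium from nonexpressing cells over the same column to identify background fluorescence.
4. Blot the fractions for afamin and GFP, and pool those in which the smaller Wnt3a peak coincides with afamin.

The early material is not dead protein, as these large assemblies still signal after separation by size. Use the afamin pool for your binding measurements, and save the early fractions as a separate Wnt3a preparation.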